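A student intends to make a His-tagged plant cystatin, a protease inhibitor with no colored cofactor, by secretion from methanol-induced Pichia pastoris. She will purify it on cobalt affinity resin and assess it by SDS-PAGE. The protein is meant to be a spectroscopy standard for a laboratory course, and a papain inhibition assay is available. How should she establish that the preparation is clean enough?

**1. What could she miss by relying on the gel?**

She could miss anything that is not protein. Nanobodies made in this host under methanol induction can appear more than 90% pure after Ni-NTA and still be strongly yellow. Their pigment stays through the imidazole wash and absorbs broadly around 400 nm. She should therefore examine a concentrated eluate between 350 and 500 nm. If nothing absorbs there, her standard washes are enough.

**2. If there is color, what should she try, and how?**

She should try the detergent lauryldimethylamine N-oxide (LDAO). At the bench, the nanobody pigment resists 1 M NaCl, anion exchange and 1% Triton X-100, whereas LDAO takes it out with no noticeable loss of protein. This is known for divalent nanobody fusions on Ni-NTA. Both her protein and her resin differ, so she needs a control.

Using 20 mM Tris, 150 mM NaCl, pH 8.0 throughout, she loads a small batch and gives it the usual imidazole wash. On Ni-NTA that is 20 column volumes at 20 mM, and for cobalt she should follow the supplier's limit. She then divides the resin in two. One part receives 20 column volumes of 1% LDAO, and the other receives 20 of buffer. Each is rinsed with 30 column volumes of buffer alone and eluted with 300 mM imidazole. Nobody has established how much detergent survives that rinse, so she should measure it if it would disturb her assays.

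**3. How does she choose between the two preparations?**

She judges recovery on a gel, as pigment might raise the absorbance at 280 nm. She then compares papain inhibition and spectra at the same cystatin concentration, with elution buffer as the blank. Two inactive samples call for troubleshooting before any choice. Persistent color, poorer recovery or weaker inhibition after LDAO calls for another separation. When the color is gone and both recovery and inhibition hold up, she adopts the wash.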